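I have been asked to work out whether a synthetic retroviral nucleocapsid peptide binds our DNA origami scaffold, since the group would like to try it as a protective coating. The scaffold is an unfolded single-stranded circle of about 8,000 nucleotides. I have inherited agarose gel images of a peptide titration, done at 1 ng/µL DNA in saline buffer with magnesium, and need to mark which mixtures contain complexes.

Normally I would count whatever lags behind naked scaffold, but that could select clumps and miss individual complexes. Near saturation, mature NCp7 draws dilute circles so tight in magnesium that they outrun free DNA. My peptide may do likewise, though I must establish its own thresholds. I will look for a band that moves progressively ahead and mark it as bound and compact. Trailing material belongs under aggregation, a separate step promoted by concentrated samples, surplus peptide, broken circles and too little salt or magnesium. Diluting at a fixed ratio should move that signal into the leading band.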